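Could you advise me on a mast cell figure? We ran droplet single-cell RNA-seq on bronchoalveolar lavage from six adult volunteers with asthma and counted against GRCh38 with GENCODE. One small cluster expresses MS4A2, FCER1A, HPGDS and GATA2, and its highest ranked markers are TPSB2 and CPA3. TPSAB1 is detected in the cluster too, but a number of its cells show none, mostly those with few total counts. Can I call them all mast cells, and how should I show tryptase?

Label the cluster as mast cells and plot TPSAB1 and TPSB2 under their existing names. The other markers establish its identity, and scattered zeros in cells with few counts are what ordinary dropout produces.

A marker can hide under an unrelated gene's symbol when a species is imperfectly annotated, as horse tryptase appears to do under RET. In that case the expected name is missing throughout, an implausible one ranks highly, and you need to examine the encoded protein. Your reads were counted against a well-curated human reference, and tryptase already leads the marker list under its own name, so there is no hidden label to track down.

Run `VlnPlot(obj, features = c("TPSAB1", "TPSB2", "CPA3", "MS4A2"))`, and add a dot plot across all clusters to show the fraction of cells expressing each gene. Keep the TPSAB1-negative cells if they pass your usual quality filters. The two tryptase genes are so similar that short reads separate them poorly, so describe them together as tryptase in the legend.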